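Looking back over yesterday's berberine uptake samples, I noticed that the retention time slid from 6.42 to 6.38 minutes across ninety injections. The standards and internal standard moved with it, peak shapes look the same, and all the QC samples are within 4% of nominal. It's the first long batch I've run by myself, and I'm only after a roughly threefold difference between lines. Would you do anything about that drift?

No, I wouldn't change anything. A shift of 0.04 minutes is 2.4 seconds, or about 0.6%, which is normal over ninety injections. Slight changes in column temperature or mobile phase composition easily produce that much.

Your standards and internal standard moved together, so the peak assignment holds, and unchanged peak shapes with QCs within 4% show that the quantification held too. That is comfortably inside the usual 15% acceptance limit and far too small to affect a threefold difference. There is no need to reinject or correct anything.

For future long batches, these are the things that would make me take a closer look:

- The peak approaches the edge of its integration or acquisition window, where part of it could be cut off.
- Berberine shifts relative to the internal standard, or retention starts jumping between injections.
- Peaks broaden or split, pressure climbs steadily, or the QCs trend toward their limits.

Jot down the retention range and QC results as a benchmark for this column, then go ahead and compare your lines. Your first solo batch ran well.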